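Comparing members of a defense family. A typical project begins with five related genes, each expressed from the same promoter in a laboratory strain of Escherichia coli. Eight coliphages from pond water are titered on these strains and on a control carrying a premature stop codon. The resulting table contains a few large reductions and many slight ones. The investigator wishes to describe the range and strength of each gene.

Assay phage amplification in broth throughout the panel before grading any gene. Plaques can survive a substantial cut in progeny per infection, so even precise counts may understate defense. Give equally growing cultures about 0.005 phage per cell, and sample before the control plateaus, aiming for at least hundredfold amplification. Remove cells and titer on a permissive, undefended strain. Calculate R = final titer / input titer, then compare log10(control R / defended R) within each phage across three biological replicates. Present plating results alongside, since broth's advantage is established for only one family.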